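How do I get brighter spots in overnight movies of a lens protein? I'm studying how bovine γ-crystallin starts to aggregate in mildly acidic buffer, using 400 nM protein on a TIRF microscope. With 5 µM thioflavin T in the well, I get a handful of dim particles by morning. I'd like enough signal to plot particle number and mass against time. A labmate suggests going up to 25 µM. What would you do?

I would go down to 1 µM. Your dye is in the well while the protein assembles, so it may be reducing the number of particles there are to see. Full-length p53 at submicromolar concentrations aggregates less in as little as 10 µM thioflavin T, whereas 1 µM shows its aggregates without significantly changing their formation. Whether crystallin responds similarly is something you will have to test.

First, make sure you know what you are adding by taking the stock's absorbance after filtration.

Next comes the control that matters most. Take the least protein that gives measurable aggregation and incubate it side by side with 0, 0.5, 1, 5 and 10 µM dye. Just before the final images, raise every well to a common dye concentration. Otherwise, brighter staining can disguise a smaller yield. Look at number, area and intensity. You want the lowest dose that supports a movie while giving the same outcome as growth without dye.

Get your extra sensitivity from processing. Collect roughly fifty 50 ms frames per time point, average them and apply a bandpass filter to pick out spots. A spot's corrected brightness is (I − B)/B added up over its pixels, where I is the pixel value and B is background.

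Keep growing the particles on the glass you image, as they stick to tips and tubes. A drop of about 30 µL, touching no walls, in a sealed and humidified chamber lets you revisit saved positions.

Overnight may also be too short, so follow one preliminary run for as long as three days before choosing a duration.

Finally, brightness alone will not give you mass. Assay what remains soluble and use aggregated concentration = initial concentration − soluble concentration. If you see particles below the solubility limit, analyse them apart from mature aggregates, because they might be soluble oligomers.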